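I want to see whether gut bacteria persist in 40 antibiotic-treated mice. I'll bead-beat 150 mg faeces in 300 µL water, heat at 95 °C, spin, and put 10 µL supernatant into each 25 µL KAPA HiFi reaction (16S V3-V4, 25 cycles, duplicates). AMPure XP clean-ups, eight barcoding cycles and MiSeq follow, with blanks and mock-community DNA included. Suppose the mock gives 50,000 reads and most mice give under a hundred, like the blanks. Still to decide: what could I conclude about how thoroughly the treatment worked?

I start with what the water extracts besides DNA. Beating 150 mg of faeces in 300 µL releases concentrated bile salts, polysaccharides and other PCR inhibitors. Heating leaves many intact, and spinning removes only solids. That supernatant then makes up 40% of the reaction, equivalent to roughly 3 to 5 mg of faeces per tube. At that loading, I think severe inhibition is likely, and AMPure comes too late to help.

The mock is clean DNA, so its 50,000 reads show only that the workflow succeeds without faecal material. An inhibited sample full of bacteria would resemble a blank, just as a depleted one would.

I could therefore conclude nothing yet about how thoroughly the antibiotics worked. I would spike a modest amount of mock DNA into the lysates, testing them neat and at tenfold and hundredfold dilutions against the same spike in water. Failure that dilution rescues would confirm inhibition. I would then extract with an inhibitor-removing stool kit, include untreated faeces and a whole-cell recovery spike, and measure 16S copies per gram by qPCR, since read counts do not measure bacterial load. Anaerobic and aerobic culture would test for living survivors.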